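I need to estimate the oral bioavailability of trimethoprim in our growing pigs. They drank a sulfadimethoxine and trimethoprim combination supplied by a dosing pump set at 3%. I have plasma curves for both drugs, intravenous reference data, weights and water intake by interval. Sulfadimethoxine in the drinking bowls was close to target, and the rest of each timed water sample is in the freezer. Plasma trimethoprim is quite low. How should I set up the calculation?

Assay those frozen bowl samples for trimethoprim first, because the ingested dose is your denominator. A pumped system can deliver the sulfonamide properly yet supply under a tenth of the intended trimethoprim, even when the stock looks fine. Using the label's ratio would make that shortfall look like poor absorption. Sum measured concentration times intake per kilogram over the intervals, then calculate F = (oral AUC/ingested dose)/(intravenous AUC/intravenous dose), where AUC is the total area under the plasma curve. No dependable correction factor exists, so without the assay, report dose and bioavailability as not determined.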